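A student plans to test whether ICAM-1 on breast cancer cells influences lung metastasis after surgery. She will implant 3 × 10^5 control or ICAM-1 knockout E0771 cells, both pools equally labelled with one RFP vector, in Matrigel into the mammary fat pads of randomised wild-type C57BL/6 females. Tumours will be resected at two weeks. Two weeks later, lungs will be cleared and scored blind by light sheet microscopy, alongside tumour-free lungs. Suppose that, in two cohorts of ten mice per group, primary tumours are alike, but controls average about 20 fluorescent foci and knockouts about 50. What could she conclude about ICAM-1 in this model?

The first thing I would consider is RFP, which is foreign to these mice and could attract T cells or burden the tumour cells. However, both pools carry the same vector at the same level, so any direct cost is shared, and similar primary tumours argue against a large difference in fitness or rejection. RFP could add to immune pressure that knockouts escape more easily, but that would still be an effect of ICAM-1, and E0771 is already immunogenic without it.

Could controls simply lose their fluorescence more often? About 60% of their foci would have to go dark, over and above any loss in knockouts, to turn 50 into 20. That is unlikely with matched pools and no sign of differential rejection, and she can check RFP retention in the resected tumours. The tumour-free lungs cover autofluorescence.

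She can therefore conclude that tumour cell ICAM-1 restrains spontaneous lung metastasis in this RFP-labelled E0771 resection model, with its loss giving about 2.5 times as many foci without changing primary growth. The counts do not reveal whether it acts on dissemination, survival in the lung or immune clearance, or whether the effect would be the same size in unlabelled cells.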